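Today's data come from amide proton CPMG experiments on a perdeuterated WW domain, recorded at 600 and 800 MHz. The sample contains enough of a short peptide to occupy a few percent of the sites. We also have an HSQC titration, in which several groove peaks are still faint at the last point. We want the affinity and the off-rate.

Those faint peaks suggest that the complex exchanges between conformations, raising its R2. Give both states the same R2, and the fit compensates by shrinking the bound population. Kd can come out about tenfold too high while |Δω| stays correct, and observing protons offers no protection. So calculate pB from the titration Kd and your concentrations, fix it, and float the free and bound R2 separately. Then koff = (1 − pB)kex. Evidence for the error's size is thin, so also run the equal-R2 fit and compare its Kd with the titration's.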